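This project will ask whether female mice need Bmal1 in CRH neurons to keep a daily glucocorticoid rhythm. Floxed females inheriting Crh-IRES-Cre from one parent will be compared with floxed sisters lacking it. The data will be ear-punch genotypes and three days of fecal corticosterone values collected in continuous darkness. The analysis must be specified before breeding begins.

Hormone comparisons will be conditional on demonstrated protein loss. In C57BL/6JN males, a single Cre allele leaves BMAL1 in paraventricular CRH neurons, whereas two remove it and blunt the corticosterone rhythm in darkness. A null result with the planned cross could thus reflect failed deletion. The effect isn't established in females, and results differ between labs, so we will check our own animals.

We will genotype both Crh alleles and co-stain CRH and BMAL1 in floxed females with zero, one and two copies, all perfused at the same circadian time. The qualifying measure will be the fraction of CRH neurons retaining BMAL1. Neighboring cells and the suprachiasmatic nucleus must remain positive.

The endpoints will be each female's daily amplitude and peak time, because group means confuse scattered peaks with flat rhythms.

We will keep heterozygotes if they delete well. If only homozygotes do, we will compare them with homozygous Cre-only females to expose knock-in side effects. If those controls have abnormal rhythms or locomotion, or neither dose deletes, we will adopt another deletion strategy.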